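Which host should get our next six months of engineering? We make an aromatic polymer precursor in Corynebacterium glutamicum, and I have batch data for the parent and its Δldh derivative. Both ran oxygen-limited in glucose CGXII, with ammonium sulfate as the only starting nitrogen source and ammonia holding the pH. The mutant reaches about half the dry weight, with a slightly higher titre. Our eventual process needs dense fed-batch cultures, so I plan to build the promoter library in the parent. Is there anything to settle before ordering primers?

Settle the host first, because your medium may be hiding the better one. Divide titre by dry biomass at a common time. Your mutant makes over twice as much per gram without losing absolute titre, so it belongs on the shortlist.

Its poor growth need not be a fixed cost of losing NAD+ regeneration. Your CGXII lacks urea, and restoring it can bring Δldh growth close to the parent's. A strain making less acid draws less ammonia from the pH controller. Urea supplies nitrogen regardless, plus CO2 that may support succinate formation. The mechanism is unproven and the evidence narrow, so test your own strains.

Run both in replicate with and without 5 g/L filter-sterilised urea, keeping the ammonium sulfate. Match stirring, airflow and volume, and have acid ready for an early pH rise.

If growth and glucose uptake recover, compare both in fed-batch with urea. Build the library in whichever wins on titre, yield and volumetric productivity. Expect a smaller lead than the per-gram figure suggests, and check for extra succinate and acetate.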